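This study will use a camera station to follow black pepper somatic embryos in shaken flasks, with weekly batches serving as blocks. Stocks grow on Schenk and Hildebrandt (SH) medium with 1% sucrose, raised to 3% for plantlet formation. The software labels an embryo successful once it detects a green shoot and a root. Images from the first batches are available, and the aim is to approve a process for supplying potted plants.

Root detection will not decide approval, because it hides the weak taproots that sucrose produces. Expect roughly half of such plantlets to die during hardening, whereas glucose gives thick roots and little loss. Each block will therefore compare 30 g/L sucrose with 30 g/L glucose alone in hormone-free liquid SH, using at least three flasks each. We will grade images for taproot thickness, branching and glassiness, then harden both groups alike. The primary endpoint is conversion fraction multiplied by survival fraction. This also checks locally a recommendation that rests on limited evidence.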